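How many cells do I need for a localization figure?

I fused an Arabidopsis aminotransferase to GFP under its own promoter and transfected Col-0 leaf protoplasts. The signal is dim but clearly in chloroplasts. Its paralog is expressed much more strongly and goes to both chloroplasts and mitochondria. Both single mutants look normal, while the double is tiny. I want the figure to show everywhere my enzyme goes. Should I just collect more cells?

**Best answer:** Add another genotype before adding cells. A scarce protein can be invisible in one of its compartments while an abundant, redundant paralog is present, so more Col-0 cells or more laser power may still miss a mitochondrial pool.

Transfect your existing construct into the verified paralog knockout and Col-0 side by side. This comparison matters most because the promoter stays the same. As a second test, put a UBIQUITIN10-driven version into Col-0.

After about 24 hours, stain mitochondria and image both genotypes with identical settings, exposing for mitochondria. Set thresholds from dye-only cells of each genotype, and use the tagged paralog as your positive control. Judge overlap in single optical sections and record the fraction of positive cells per preparation.

Mitochondrial signal in both tests supports targeting there, whereas signal only after overexpression could be mistargeting. Label each location with the conditions that revealed it. This approach rests on qualitative evidence from one paralog pair, so look for your enzyme in wild-type mitochondrial proteomics too.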